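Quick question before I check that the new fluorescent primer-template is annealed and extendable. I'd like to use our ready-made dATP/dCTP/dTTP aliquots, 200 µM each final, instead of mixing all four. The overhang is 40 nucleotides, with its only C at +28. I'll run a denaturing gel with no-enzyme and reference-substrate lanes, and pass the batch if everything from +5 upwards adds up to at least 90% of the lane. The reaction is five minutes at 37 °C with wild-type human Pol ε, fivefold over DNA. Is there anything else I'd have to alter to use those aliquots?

Without dGTP, the polymerase can copy 27 nucleotides before it needs something the tube lacks. Products should therefore collect around +27 instead of +40, perhaps with some misincorporation and readthrough. That would matter if you were scoring full-length product, but all of these bands lie well above +5.

The overhang isn't equivalent at every position for a proofreading enzyme, so I wonder whether stalling could erase that signal. Wild-type Pol ε will excise nucleotides at the block, but everything from +1 to +27 can be replaced with the three dNTPs present. At 200 µM each, resynthesis should keep the end idling near the stall. Losing a product from your scoring window would take a net retreat of 23 nucleotides, and five minutes of idling at ordinary fluorescent-substrate concentrations should not drain the pools enough to allow that.

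The primer itself is a little different, because a G removed from its 3′ end could not be restored. However, a correctly paired end with its next nucleotide abundant strongly favors extension over excision, and that next nucleotide is available here. Once extension starts, the original primer is protected behind the new DNA. Unannealed primer is much more likely to be degraded, and it should count against the batch anyway.

Nor do all the molecules need to travel the same distance. With fivefold excess enzyme and five minutes for rebinding, early dissociation is unlikely to strand much material below +5, and summing the bands absorbs differences in pausing. The reference may stop at a different position if its sequence differs, but your pass criterion is calculated within the new substrate's own lane, with the no-enzyme lane locating unextended primer. The last 13 template positions go untested, and they aren't needed to show that the primer is annealed and extendable.

Use the aliquots and keep the reaction, controls and 90% threshold as they are.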